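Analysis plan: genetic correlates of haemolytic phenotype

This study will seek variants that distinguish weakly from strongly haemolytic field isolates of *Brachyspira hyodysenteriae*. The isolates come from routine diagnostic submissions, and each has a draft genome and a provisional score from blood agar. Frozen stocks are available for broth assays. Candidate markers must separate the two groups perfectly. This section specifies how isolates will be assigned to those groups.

Every provisionally weak isolate will be harvested at both OD600 0.25 and 0.55, within 0.05, with matched strong and weak controls. Confirmation at one low density is insufficient because some strains show strong activity only in denser cultures. Just one such isolate in the weak group could eliminate a true marker.

Supernatants from independent cultures will be tested on washed sheep erythrocytes and diluted if lysis saturates. Percentage lysis will be 100 × (sample − broth)/(detergent − broth). Comparisons with the strong reference will be made separately at each density, corrected for multiplicity and judged against control variation.

A weak assignment will require a clear deficit at both densities. Isolates that catch up will be classed as strong and flagged as density dependent. Those lacking the later harvest will remain unresolved. Because 0.55 is not a validated threshold, sampling will continue if activity is still rising.

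Candidates outside the main weak subclade will be retested first, alongside one member, but only phenotypes will change labels. Associations will be rerun without flagged isolates, and lineage-restricted variants will be reported as possible ancestry markers.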